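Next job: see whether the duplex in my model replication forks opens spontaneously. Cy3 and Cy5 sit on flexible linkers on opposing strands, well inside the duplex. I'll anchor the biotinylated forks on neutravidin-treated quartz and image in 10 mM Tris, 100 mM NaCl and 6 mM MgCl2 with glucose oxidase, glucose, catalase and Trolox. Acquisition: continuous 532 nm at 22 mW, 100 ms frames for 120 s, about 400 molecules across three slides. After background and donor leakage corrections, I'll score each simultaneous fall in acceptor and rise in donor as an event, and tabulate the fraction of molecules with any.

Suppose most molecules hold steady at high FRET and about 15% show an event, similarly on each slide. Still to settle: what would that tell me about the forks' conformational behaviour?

The 15% would not establish that the forks open. It would show that most stay closed at the labelled position on the timescale resolved, while a minority lose FRET for a reason this scoring cannot identify. Acceptor photobleaching could account for many or all of those events.

When Cy5 bleaches, it stops accepting energy, so its emission falls and Cy3 brightens in the same frame. That is exactly my definition of an event. Is there enough bleaching to matter with oxygen scavenging and Trolox? They slow it, but losing 15% of acceptors in 120 s needs only a mean lifetime of roughly 12 minutes, and Cy5 can easily bleach faster than that under continuous single-molecule illumination. At high FRET it receives most of the excitation energy, even though the laser is green.

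Real opening is also a less likely explanation here. The dyes are well inside a duplex stabilised by 100 mM NaCl and 6 mM magnesium. Individual base pairs open far too briefly to register in 100 ms frames, and a large FRET drop would require a substantial stretch to stay apart. Agreement between slides doesn't help, because identical illumination gives reproducible bleaching. Background and leakage corrections don't remove it either.

I'll change the acquisition to alternate 532 nm with direct red excitation of Cy5, and count a FRET drop only when the acceptor remains fluorescent throughout it. This also excludes blinking, which a red check at the end alone would miss. In any green-only traces, single irreversible steps to zero corrected FRET should be treated as bleaching, with reversible excursions to a level clearly above donor-only kept as candidates. A laser power series and a fully paired duplex carrying the same dyes will show whether surviving events depend on light or on the fork. Only those that pass these checks should be tabulated as opening.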